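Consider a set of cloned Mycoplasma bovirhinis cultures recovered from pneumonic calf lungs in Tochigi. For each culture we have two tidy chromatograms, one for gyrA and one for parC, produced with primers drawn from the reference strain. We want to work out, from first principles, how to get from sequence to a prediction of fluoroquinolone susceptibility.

A chromatogram arises only from templates that the primers bind. Most Japanese isolates carry parC′, usually besides parC, and it diverges enough to escape reference primers. A Ser80 substitution confined to parC′, which is common, thus leaves the parC trace perfectly wild type.

It follows that each homolog needs its own observation. Retrieve parC′ from field genomes, anchor primer 3′ ends where the homologs differ, and sequence gyrA, parC and parC′ independently. In E. coli numbering:

Predicted low susceptibility = GyrA Ser83 changed AND (ParC Ser80 changed OR ParC′ Ser80 changed).

This reflects association, so verify it against measured susceptibility.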